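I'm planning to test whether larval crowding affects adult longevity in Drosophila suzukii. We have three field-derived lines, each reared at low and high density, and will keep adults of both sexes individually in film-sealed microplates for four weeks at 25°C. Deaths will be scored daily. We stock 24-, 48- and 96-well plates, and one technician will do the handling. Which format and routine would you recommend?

Most people would pick the 24-well plates to keep the food from drying and change them weekly. Under film, however, the greater danger seems to be excess water. Condensation merges into drops that appear to kill flies accidentally. Lines differ in their tolerance, so these losses can pass for differences in longevity. Bigger wells do not fix this and may lower survival late in life.

What matters most is giving every fly a fresh plate every 2–3 days.

1. Fill 96-well plates with about 170 µL of food per well. Wait for it to cool and for the surface to dry, then seal.
2. Slit a cross above each well and pass flies through with an aspirator, which avoids repeated anesthesia.
3. Transfer on Mondays, Wednesdays and Fridays, preserving positions. Budget for about eleven transfers instead of three. If that overloads your technician, cut the number of plates and keep the schedule.
4. Hold the temperature even with circulating fans, and avoid lighting that warms one part of a plate more than another.
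5. Log droplets at each change, and record whether dead flies are wet or stuck.
6. For each day since transfer, divide that day's deaths by the number alive when it began. Suspect the housing if this rate keeps rising as plates age and falling when they are replaced.
7. Before relaxing the schedule, pilot every line and sex with weekly and 2–3 day changes on replicate plates, alongside conventional vials. Run all four weeks, because a single week can miss harm to older flies. Give every group the interval that the most sensitive line needs, and distrust any line difference that shrinks with frequent changes.

This advice rests on limited evidence from melanogaster males. Water has not been isolated as the cause, and frequent changes may not restore full lifespan, so the vials are your check on how well suzukii tolerates plates.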